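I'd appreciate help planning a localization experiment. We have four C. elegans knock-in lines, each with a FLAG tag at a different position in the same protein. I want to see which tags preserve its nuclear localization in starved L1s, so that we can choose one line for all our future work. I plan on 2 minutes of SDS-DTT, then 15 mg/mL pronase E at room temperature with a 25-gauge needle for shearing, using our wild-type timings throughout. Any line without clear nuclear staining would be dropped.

Each image you get will reflect both where the protein is and whether the antibody could reach it. SDS-DTT weakens the cuticle, and pronase and shearing open it. Too little digestion leaves the interior unstained, while too much breaks the animals apart. Strains seem to need different times, from roughly 7 to 30 minutes, though this is only loosely documented and nobody knows why. Using the wild-type time could therefore cost you a good line.

Begin with a pilot of all four lines and wild type. Prepare two pellets of each on each of two days, keeping age, size, reagents and shearing alike, and conceal their identities from whoever records the time to fragmentation. Stay at or below 40 µL of packed worms. There is a suspicion that larger pellets go faster, so add one bigger pellet of one line, and tighten your volumes if it behaves differently.

Take your first 1–2 µL sample to the dissecting microscope before 7 minutes have passed. Repeat every few minutes, allowing about half an hour. The cue to stop is the first rise in worm fragments and single cells, which look like dust at 100x. Then add 900 µL of egg buffer or L15-FBS for every 100 µL of pronase. This produces larvae that stain, though whether it does better than a set time is unknown.

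Alongside anti-FLAG, use a control antibody against an internal nuclear target. Make sure it works in every line and that your cells of interest remain, especially in heads and tails, where cells are sometimes lost.

Just one strain is known to have stayed impermeable after about 30 minutes. Should a line you need fail repeatedly, try an independently made knock-in of the same design first, although that may not solve it.

For the real experiment, use one time with spot checks if the pilots all match, and monitor each tube if they vary. Drop a line for missing nuclear FLAG only when the control stains those same nuclei.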